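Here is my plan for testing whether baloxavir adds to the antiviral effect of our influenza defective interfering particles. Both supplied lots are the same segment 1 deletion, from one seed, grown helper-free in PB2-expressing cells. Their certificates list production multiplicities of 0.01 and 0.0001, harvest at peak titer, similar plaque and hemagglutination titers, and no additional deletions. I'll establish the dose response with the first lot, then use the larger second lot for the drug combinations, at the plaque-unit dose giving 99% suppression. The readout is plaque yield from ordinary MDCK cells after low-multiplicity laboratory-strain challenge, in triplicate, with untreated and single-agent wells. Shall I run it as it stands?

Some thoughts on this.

Two lots with the same deletion, seed and titers would ordinarily be treated as interchangeable. Helper-free production makes contaminating infectious virus unlikely, and the certificates argue against additional defective genomes. Ordinary MDCK cells do not supply PB2, so the particles alone should not add plaques to the readout.

Could equal plaque doses still suppress differently? A plaque in complementing cells requires a particle to deliver everything needed for repeated rounds of growth. Interference asks less, because a particle that delivers the deleted segment can compete in a coinfected cell even if another segment is missing or inactive. Such particles, along with any contribution from interferon induction, are not counted by the plaque titer. Hemagglutination does not close the gap, since it is coarse and also counts inactive particles.

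The hundredfold difference in production multiplicity makes this relevant. It changes the number of infection cycles, the history of coinfection and probably the time to harvest, all of which could alter the proportion of particles able to interfere. Harvesting at peak titer does not necessarily match that activity. The second lot could therefore be weaker or stronger per plaque unit. Low-multiplicity challenge may magnify the difference, because suppression compounds over successive rounds of infection.

The single-agent wells would reveal a mismatch and keep the comparison internally valid, but only after the combination experiment had been spent. A weaker lot would test baloxavir against much less than the intended 99% suppression, while a stronger one could leave too few plaques to measure any added effect.

A potency difference is not certain, but it is plausible enough to justify one change before running. Establish the dose response with the second lot, under the same challenge conditions, and take the 99% dose from that curve. Then run the combinations with that lot and the planned controls.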